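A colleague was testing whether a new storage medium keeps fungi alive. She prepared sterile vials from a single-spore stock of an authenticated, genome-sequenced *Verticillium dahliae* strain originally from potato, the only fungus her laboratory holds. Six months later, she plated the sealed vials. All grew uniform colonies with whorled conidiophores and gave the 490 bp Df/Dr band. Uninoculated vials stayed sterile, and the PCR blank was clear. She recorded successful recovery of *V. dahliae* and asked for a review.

Her record can stand. A Df/Dr band needs further support when it is being used to name an unknown culture, such as one isolated from a field-grown potato. There, the fungus might be *Gibellulopsis nigrescens*, which shares hosts with *V. dahliae*, resembles it and can give the same product. *V. isaacii* and *V. longisporum* A1/D1 can also react. Such a culture stays presumptive until its ITS has been sequenced and placed among reliable references, and *V. longisporum* has been excluded.

These vials, however, were filled from a pure strain already identified by its genome. No field material entered the experiment, the laboratory keeps no relative that could have been swapped in, and the uninoculated vials give no sign of contamination. She is asking whether a known organism survived, and typical growth with the expected band answers that adequately.

She should report recovery at six months, cite the strain's accession number and carry on to the next time point. Fresh sequencing is unnecessary for this conclusion.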